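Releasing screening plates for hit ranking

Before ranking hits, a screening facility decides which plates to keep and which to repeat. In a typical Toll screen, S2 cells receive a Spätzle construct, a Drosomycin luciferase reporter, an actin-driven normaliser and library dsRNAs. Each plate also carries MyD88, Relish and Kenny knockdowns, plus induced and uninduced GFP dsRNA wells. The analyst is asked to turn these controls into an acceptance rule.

Leave Relish out of the rule. This response needs Relish alongside Dorsal even though upstream Imd components are dispensable, so demanding signal in Relish wells would reject sound plates. Express each reporter-to-normaliser ratio as a percentage of the induced GFP ratio. Accept plates where MyD88 knockdown approaches the uninduced level and Kenny knockdown largely preserves induction, provided that the Kenny dsRNA suppresses Attacin A induction by heat-killed E. coli. Findings vary among laboratories, so check the pattern and set cutoffs with the facility's own cells.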